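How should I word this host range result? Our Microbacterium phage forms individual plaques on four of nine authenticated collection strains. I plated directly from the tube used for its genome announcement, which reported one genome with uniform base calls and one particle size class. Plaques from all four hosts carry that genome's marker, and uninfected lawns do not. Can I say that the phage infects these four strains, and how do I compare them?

Yes, you can attribute all four hosts to the phage.

That wording becomes risky when plaque purification is the only evidence that a stock holds one phage. Two unrelated phages can survive several rounds together, and their combined hosts then get credited to one. Your assay, however, used the very tube already shown to contain one genome and one kind of particle, and the plaques match that genome. No further purity work is needed.

Compare the strains by efficiency of plating, as usual. For each one, calculate the titer as plaque count / (milliliters plated × dilution), writing the dilution as a fraction. Divide that titer by the titer of the same stock on the isolation host. Use replicate assays under the same conditions, and report their spread.

List the five negative strains as giving no plaques under your conditions, with the detection limit. In the methods, give the medium, temperature and strain accession numbers, and cite the announcement, stating that both pieces of work used the same stock.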